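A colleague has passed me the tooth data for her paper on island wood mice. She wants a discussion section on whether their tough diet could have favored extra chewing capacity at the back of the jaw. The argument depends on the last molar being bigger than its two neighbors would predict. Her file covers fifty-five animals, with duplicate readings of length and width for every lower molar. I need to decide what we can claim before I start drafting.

Most people would multiply length by width, compare the third molar's area with 2M2 − M1, and start writing. Area is, after all, the inhibitory cascade's original variable. But length may be less tied genetically to body size, and neither has been shown to be the better test. If these third molars are short and broad, I could find an excess in area and a deficit in length.

So I will average the duplicates and keep two parallel columns of D = (M3 − 2M2 + M1)/M1, using the same mice for length and area. Each mean gets its own 95% bootstrap interval and its own sentence in the paper.

The bare word "enlarged" goes in only if both intervals are wholly positive. Otherwise I will specify what each measure shows and look at M2/M1 and M3/M1 for width, since her dietary argument may really need to explain shape. I cannot assume a conflict, because the evidence for such reversals comes from a single species, but checking costs me one extra column.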